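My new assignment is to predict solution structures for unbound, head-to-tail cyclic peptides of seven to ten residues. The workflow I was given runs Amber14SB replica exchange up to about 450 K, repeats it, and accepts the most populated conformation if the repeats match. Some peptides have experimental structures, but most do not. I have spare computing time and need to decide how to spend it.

More repeats would buy me little. A ring may leave a basin only through a joint flip of adjacent ψ angles, and identical protocols can all miss that move. Explicit water could cost up to a hundredfold more without reliably helping.

What I need most is variety, because false basins tend to be particular to a protocol while the real one keeps turning up. I'll cross Amber96 and Amber14SB with two samplers in generalized Born solvent: eight-replica REMD at 1 μs per replica, and 10 μs of simulated tempering over 300–500 K.

I'll trim the opening tenth, draw equally from each protocol's 300 K frames, and align the backbones. Then I'll reduce the coordinates to principal components holding 80% of the variance and run HDBSCAN. The biggest cluster's centroid becomes my prediction, though its share isn't a thermodynamic population.

Wherever one protocol disagrees, I'll check for reversible torsion changes and try a higher ceiling before blaming solvent.

The evidence is limited, mostly concerns rigid peptides, and doesn't cover N-methylated ones. I'll therefore start with our known structures.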